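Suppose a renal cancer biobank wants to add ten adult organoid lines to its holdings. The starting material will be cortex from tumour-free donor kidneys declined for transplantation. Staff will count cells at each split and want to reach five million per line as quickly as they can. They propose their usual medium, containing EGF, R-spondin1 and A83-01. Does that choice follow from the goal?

Start with what a cell count contains. If T tumour cells and N normal cells multiply by constant factors a and b per passage, the total after k passages is T × a^k + N × b^k.

When a line is being derived from a common adult renal carcinoma, only the first term is wanted. Those tumours nearly always need EGF but form organoids without R-spondin1 or A83-01, whereas removing either lowers the growth of normal kidney cultures. Including the pair then risks enlarging the unwanted term, so both are left out.

Here the cortex comes from kidneys with no tumour. Thus T is zero, and the count reduces to N × b^k, all of it wanted. For a growing culture, the number of passages needed is k = log(5,000,000/N) / log(b). Withdrawing either factor would lower b and delay banking, with nothing gained in the identity of the cells.

The staff should use their usual medium, complete with R-spondin1 and A83-01, and estimate b from the early splits to schedule freezing.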